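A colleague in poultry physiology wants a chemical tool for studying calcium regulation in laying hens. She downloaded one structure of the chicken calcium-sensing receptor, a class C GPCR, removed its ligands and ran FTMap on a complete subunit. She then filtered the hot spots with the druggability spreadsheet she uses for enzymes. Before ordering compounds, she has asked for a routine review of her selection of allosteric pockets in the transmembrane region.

The most important change is to remove the spreadsheet's requirement for 16 probe clusters. It suits soluble enzymes, but a GPCR pocket whose strongest hot spot gathers only 7 to 13 can still hold a potent modulator. Competition from other sites for the available clusters probably contributes. Lowering the number is no remedy, as no alternative has been validated. She should choose pockets by their standing within each map and use counts only to set priorities.

The run itself needs repeating. She should cut away everything except the seven-helix domain, since the large extracellular region diverts probes, and restore incomplete side chains that could leave artificial holes. The trimmed structure should go through both FTMap and FTSite. A pocket earns a place if it includes FTMap hot spot 0, 1 or 2, or coincides with one of FTSite's three highest sites.

Before deleting any other pocket, she should merge the counts of its neighboring hot spots, taking centers within about 5 Å in the same cavity, and keep it if it now places third or better. The evidence for merging is anecdotal, so those entries should be labeled.

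One structure is also too little, because counts can vary twofold with conformation. She should process all that are available and accept a pocket that succeeds even once. Laying the experimental ligands and lipids over the maps will reveal which leading sites are already accounted for, particularly by lipid.

As a control, she should map class C receptors with their known modulators removed and look for a hot spot within 5 Å of each ligand's position. Deep pockets in this class can fall fourth to sixth in FTMap, so misses would justify admitting more ranks.

Finally, her report should say that selection does not prove potent binding, that false positives are unquantified, and that modulator-free structures may conceal sites. These programs cannot reliably assess the lipid-exposed surface.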